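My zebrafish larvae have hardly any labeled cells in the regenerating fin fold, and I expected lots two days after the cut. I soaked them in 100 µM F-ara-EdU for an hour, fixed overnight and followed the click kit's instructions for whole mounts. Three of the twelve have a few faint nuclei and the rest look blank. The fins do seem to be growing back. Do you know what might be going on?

Most likely the larvae incorporated too little label. F-ara-EdU is gentler than EdU but labels more slowly, and 100 µM for an hour is a light dose for an intact larva. Regrowing fins and a few faint nuclei both fit that, and two days after the cut is a reasonable time to look.

For a snapshot of proliferation, I'd switch to 500 µM ordinary EdU in embryo medium with 1% DMSO for one to two hours at 28.5°C, then fix straight away. If you need F-ara-EdU for a long chase, or it's all you have, start with 500 µM to 1 mM for four to six hours and check that regrowth stays normal.

Before repeating, look at the gut, retinal margin and caudal blood-forming tissue in your existing larvae, which should all contain dividing cells. If those are dim too, the problem is general, and there are two other causes to consider after dose:

- The click reaction may be weak. Make fresh buffer additive, add it last and use the cocktail within 15 minutes. You can click your existing larvae again, and a clear improvement would implicate the staining.
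- The reagents may be penetrating poorly, although this is less likely in thin fin folds. Fix for two hours at room temperature in 4% PFA, permeabilize for an hour in 0.5 to 1% Triton with 1% DMSO, and click for one to two hours with rocking.

If those tissues are bright and only the fin is blank, check with DAPI that the regenerate survived processing, since proteinase K and pipetting easily damage it. If it's intact, try pulsing at 24 hours as well as 48.

Next time, run a few larvae at your original dose beside the stronger pulse and a no-label group, all with one cocktail. Should everything stay blank, test the kit on EdU-labeled cultured cells. Cutting off the tails and mounting them flat also makes faint nuclei much easier to see.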